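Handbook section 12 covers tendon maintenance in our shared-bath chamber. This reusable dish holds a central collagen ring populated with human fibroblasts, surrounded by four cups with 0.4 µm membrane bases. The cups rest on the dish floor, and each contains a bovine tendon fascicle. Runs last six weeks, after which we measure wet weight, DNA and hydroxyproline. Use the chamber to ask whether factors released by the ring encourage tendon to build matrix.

Verify that the tissues stayed apart before interpreting any assay. With standing inserts, fibroblasts can reach a neighbor within about three weeks and envelop it in cells and matrix despite 0.4 µm membranes. Our cups also share a floor. The route is unknown, findings differ among labs, and these precautions are unvalidated, so check whether it happens in this chamber.

1. Confirm beforehand that your human-specific marker stains the ring and leaves unexposed tendon blank. Dyes dilute over weeks, and tendon cells share the fibroblasts' shape and collagen I.

2. Include chambers with a cell-free ring, to control for the gel, and chambers with a populated ring and empty cups. Cells in those cups demonstrate crossover. Clean cups cannot clear other chambers, because tendon might attract cells.

3. Examine the floor, cup walls and fascicles at least weekly, noting whether any benefit precedes cell arrival. If visibility is poor, fix spare chambers around weeks two and three.

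4. Image fascicles in place before rinsing, since handling can remove a surface layer. Stain the floor and both membrane faces for nuclei to locate stray cells.

5. Test the fascicles themselves, including any coating, for the human marker, alongside both controls from step 1. This step matters most, because incoming fibroblasts can raise all three of our readouts while the tendon stays healthy.

6. Report the fraction of chambers with crossover and calculate effects with and without them, so readers can see its influence. If it occurs, try transferring cups to clean dishes at each feed, or suspending them, and recheck.

7. Give separate fascicles filtered ring-conditioned medium. A matching benefit supports contact independence. Failure is inconclusive, because factors may decay or require two-way signaling.

If separation went unverified, state that contact was not excluded.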